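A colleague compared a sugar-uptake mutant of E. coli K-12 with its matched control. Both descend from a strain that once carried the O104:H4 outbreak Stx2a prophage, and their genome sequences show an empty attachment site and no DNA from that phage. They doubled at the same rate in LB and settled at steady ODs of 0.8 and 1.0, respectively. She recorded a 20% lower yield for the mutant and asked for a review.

Her calculation stands. Final OD can mislead when K-12 carries the outbreak phage or a close relative, because normal growth in LB can give way to a steep early stationary-phase decline, apparently from spontaneous induction. Here, sequencing shows that neither strain retains that prophage, so it cannot be lysing them, and both plateaus are steady. There is no reason to measure its copy number. She should report the reduction as 1 − 0.8/1.0 = 20%, include the variation between replicates, and continue with ordinary complementation of the uptake mutation.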